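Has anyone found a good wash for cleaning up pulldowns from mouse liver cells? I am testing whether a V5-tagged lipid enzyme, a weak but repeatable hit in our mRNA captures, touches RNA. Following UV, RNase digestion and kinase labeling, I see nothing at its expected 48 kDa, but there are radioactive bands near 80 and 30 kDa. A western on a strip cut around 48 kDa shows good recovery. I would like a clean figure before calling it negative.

Those bands could be your enzyme, and your strip cannot tell you. A scarce form that binds well can produce weak overall capture while migrating far from the main band.

Use 1 M NaCl washes and run inputs, samples with and without UV, untagged cells and an established binder. Record the radioactivity, then blot that same uncut membrane for V5, exposing long enough to see faint species. Overlay the images. A convincing match has UV-dependent label and loses both signals in untagged cells. Label lacking V5 might still be a partner.

For every match, calculate (counts minus background) / that band's unsaturated V5 signal. Using total V5 would understate a form making up 5% of the protein twentyfold.

Be especially wary of 30 kDa. Proteases work in unirradiated lysate too, so seeing it without UV does not establish a cellular form. Try a lysate time course, extra inhibitors and a tag on the opposite end before claiming a subpopulation.

Even the empty 48 kDa position is inconclusive, because bound RNA can label inefficiently. Evidence for minor binding forms is thin, so let these controls decide.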